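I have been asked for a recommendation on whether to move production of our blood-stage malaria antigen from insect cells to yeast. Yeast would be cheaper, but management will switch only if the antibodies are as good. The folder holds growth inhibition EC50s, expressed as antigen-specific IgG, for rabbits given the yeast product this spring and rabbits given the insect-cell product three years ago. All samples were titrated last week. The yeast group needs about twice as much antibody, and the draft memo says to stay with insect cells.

Before I cost anything, I need to know whether that ratio belongs to the product. Each product went into its own cohort, and potency per microgram can shift two- to threefold between cohorts given an identical vaccine. Last week's shared run controlled the assay, but each serum still carries whatever was particular to its animals. The evidence for such shifts is limited and their cause unknown, so I cannot apply a correction factor.

I will mark the memo as exploratory and request one batch of rabbits, randomized among yeast product, insect-cell product on its original regimen, and negative controls, all dosed and bled together. We should agree on an equivalence margin first and size the groups for it. I will fit one EC50 per rabbit and support switching if the confidence interval for the concurrent geometric mean ratio lies within that margin.

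The old sera stay separate. Disagreement with their original values would suggest drift or storage damage. If they reproduce but differ from the fresh insect-cell group, I will suspect cohort or lot.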